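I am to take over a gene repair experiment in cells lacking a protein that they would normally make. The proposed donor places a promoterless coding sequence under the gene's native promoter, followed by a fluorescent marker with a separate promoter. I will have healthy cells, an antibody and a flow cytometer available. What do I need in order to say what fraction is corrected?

Fluorescence only tells me that the marker's promoter works. In patient T cells edited at SH2D1A, this layout with EFS-driven GFP makes about half the cells green yet restores none of the missing SAP protein. I can't tell from that how my gene will behave, but the same failure would make my count meaningless.

I'll edit the deficient cells with and without nuclease, include healthy and unedited controls, and stain for the protein around day five. I'll count fluorescent cells as corrected only when both fractions match, require the nuclease and show healthy protein levels per cell.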